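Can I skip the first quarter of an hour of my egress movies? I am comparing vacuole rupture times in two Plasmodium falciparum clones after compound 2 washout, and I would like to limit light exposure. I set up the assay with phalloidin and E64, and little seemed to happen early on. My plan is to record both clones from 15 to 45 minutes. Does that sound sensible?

Choose the window from a pilot without E64, and leave it out of the timing runs too. Vacuole rupture and poration still happen under E64, but can take about twice as long. Without it, expect most control egress roughly 7 to 21 minutes after washout, so your plan could miss half the events or more. The drug may also shrink a real gap between your clones.

Give both clones the same 4–6 hours in 1 µM compound 2. Wash into E64-free medium at 37°C, start the clock, and begin filming at a fixed time within about 4.5 minutes. Continue to about 30 minutes, then adjust. In DIC, vacuole rupture appears as a sudden loss of contrast with more distinct, mobile merozoites. Log cells that have already burst as "at or before the first frame", and state what fraction never bursts.

Not every lab sees the same delay, and support for hidden differences is limited. Check both by running a separate E64 dish for each clone on several independent days.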